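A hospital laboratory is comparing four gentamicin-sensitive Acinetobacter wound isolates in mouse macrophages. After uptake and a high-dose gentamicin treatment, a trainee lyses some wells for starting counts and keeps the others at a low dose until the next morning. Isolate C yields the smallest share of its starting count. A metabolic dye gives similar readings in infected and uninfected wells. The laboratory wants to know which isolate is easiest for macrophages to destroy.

Naming C immediately could credit macrophages with killing that the antibiotic did.

**Question 1. How could that happen when the host cells seem healthy?**

Individual dying macrophages can eject live bacteria without noticeably changing the dye signal. Gentamicin then kills those bacteria, so frequent exit lowers the count just as digestion does.

**Question 2. What should the trainee measure?**

She should wash twice, plate the last wash as a check, and leave the cells without antibiotic for about two hours. Plating the entire supernatant gives S, and plating the matching lysate gives L. With starting count L0, she reports retention, L/L0, release, S/(S+L), and recovery, (S+L)/L0, at several times. High release leaves C's survival unresolved, whereas consistently low release fits clearance.

**Question 3. How does she know that two hours is suitable?**

She must test it, because the delay before released bacteria divide is uncertain and optical density can miss early growth. She can watch each isolate in the assay medium under a microscope. If divisions occur, she shortens the interval and verifies that she still detects release.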